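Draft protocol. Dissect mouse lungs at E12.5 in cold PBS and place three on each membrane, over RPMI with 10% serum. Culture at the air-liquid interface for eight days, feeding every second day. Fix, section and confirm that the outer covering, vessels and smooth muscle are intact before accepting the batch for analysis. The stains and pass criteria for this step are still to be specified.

Comments. An acceptance test must pass normal material. One borrowed from living anatomy may not, because cultured cells can change their markers without disappearing. Requiring an embryo-like covering here could reject batch after healthy batch.

Limited evidence shows that WT1, ALDH1A2 and KDR are unfaithful even in control explants, for reasons not established, while EMCN, ACTA2, TAGLN and POSTN remain usable. Complete the protocol as follows.

1. Stain independent day-eight controls together with uncultured E14.5 lung.
2. Try EMCN for vessels and ACTA2 or TAGLN for muscle, keeping only reproducible markers.
3. Unless controls validate WT1 or ALDH1A2, list mesothelium as not assessable on every surface.
4. Tell scorers that absent, patchy or misplaced staining for these two cannot alone fail a batch.
5. Test the criteria on blinded controls, and rewrite any that reject them.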